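A cell biologist would assume that measuring every culture at 37°C is fair. Yet fat cells adapted to 31°C have a higher maximal respiration than controls when both are assayed cool, and that lead can vanish at 37°C. Nobody knows what caps the warmed cells, but a real gain gets missed.

My other reading concerned a drug dispersed in an acid-resistant polymer. It releases well in standard simulated intestinal fluid, but poorly at the lower pH that fed monkeys can have, probably because it crystallizes while trapped. The standard test flatters it. In both cases, a verdict about the sample is partly a verdict about the test condition.

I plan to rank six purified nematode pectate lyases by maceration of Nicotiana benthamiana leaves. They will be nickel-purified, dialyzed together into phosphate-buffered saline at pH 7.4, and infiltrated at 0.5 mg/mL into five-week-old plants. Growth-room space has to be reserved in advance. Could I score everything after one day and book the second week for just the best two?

That shortlist would rest on one customary condition, which will penalize whichever candidates are least at home in it. My enzymes stand where the cultures and formulation did, and pH 7.4 is my 37°C. Unlike the monkey's gut, though, my buffer is mine to choose.

Optima within one lyase family can run from about pH 4 to 9. I could drop an excellent acid-preferring enzyme, and waiting longer might yield only faint yellowing. Because infiltration pH can decide whether a leaf macerates, I'd partly be shortlisting tolerance of saline at 7.4.

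So profiling goes first in the calendar: pH 3.8 to 10, with 0.2% polygalacturonate and 0.1 mM calcium chloride, read at 235 nm. Then I'll dialyze each enzyme into phosphate-free buffer at its optimum, recheck activity, and equalize protein and calcium. I'll book seven days for all six, each infiltrated beside its own final dialysate, with scoring at five hours and then daily.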